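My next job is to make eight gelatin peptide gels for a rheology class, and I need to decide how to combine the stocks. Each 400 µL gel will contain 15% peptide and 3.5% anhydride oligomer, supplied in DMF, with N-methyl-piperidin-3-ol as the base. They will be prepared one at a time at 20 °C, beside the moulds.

Running out of working time would be the obvious fear, but a single small gel takes only seconds to transfer.

Combining everything at once does mean that blending overlaps with reaction. If one ingredient knocks another out of solution, even briefly, the growing network can lock in that disorder. Concentrated K₂HPO₄ causes this trouble in these very gels, probably by salting out the peptide. It has to be mixed with the peptide for at least 30 s, until clear, before the oligomer goes in, or the gels come out soft and uneven.

My base is the organic amine, however, so there is no concentrated phosphate and no precipitate to wait for. Brief mixing works with this base, and premixing offers no detectable gain. I'll put all three stocks in one tube, vortex briefly and fill the mould straight away, then move on to the next.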